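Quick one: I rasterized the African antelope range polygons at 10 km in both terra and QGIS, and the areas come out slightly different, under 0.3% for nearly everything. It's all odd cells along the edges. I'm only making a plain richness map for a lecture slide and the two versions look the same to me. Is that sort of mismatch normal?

Yes, that's normal, and either version is fine for your slide. Cells along a polygon's boundary can fall in or out depending on small differences in grid origin, reprojection or the rule for counting a cell as covered. A mismatch under 0.3%, confined to the edges, is far smaller than the uncertainty in the range maps themselves. Any species that differ a little more are probably those with small or narrow ranges, where edge cells make up more of the total.

Just use the same tool for all species, and put the range data source and the 10 km resolution in the caption.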